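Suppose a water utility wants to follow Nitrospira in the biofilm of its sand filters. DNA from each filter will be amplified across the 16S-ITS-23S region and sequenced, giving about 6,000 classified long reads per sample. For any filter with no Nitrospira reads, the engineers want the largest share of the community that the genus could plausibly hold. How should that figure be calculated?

Let p be the genus's true share, and r its recovery through extraction, amplification, filtering and classification, relative to the community average. Each read belongs to it with probability rp, so the chance of none among N reads is about exp(−Nrp). Setting this to 0.05 gives p < 3/(Nr).

The familiar limit, 0.05% here, assumes r is near one. Yet this kind of profiling can lose an abundant genus completely while finding it in other samples. With r near zero the bound disappears, and neither depth nor positive filters tell you r. The loss hasn't been replicated, and laboratories get differing results, so measure recovery locally.

Take a mock community of known composition containing Nitrospira through the entire workflow in duplicate. Estimate r as observed share divided by expected share. Align raw and filtered reads to the known sequences, repair any processing loss, and retest.

If all members come out near expectation both times, use 3/N for the strains tested. If not, or if the mock lacks Nitrospira, report "not detected by this workflow" until an independent assay, such as targeted qPCR, supplies a bound.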